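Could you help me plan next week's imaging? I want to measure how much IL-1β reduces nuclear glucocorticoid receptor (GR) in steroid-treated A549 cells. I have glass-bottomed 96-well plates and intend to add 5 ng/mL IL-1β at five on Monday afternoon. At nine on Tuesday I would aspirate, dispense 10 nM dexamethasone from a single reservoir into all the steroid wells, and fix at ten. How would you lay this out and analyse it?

Aspirating and refilling with steroid alone is the common routine, but it would leave you with no clear drop in nuclear GR, and you could end up blaming a perfectly good vial of IL-1β. These cells show detectable inhibition only when they meet the cytokine beforehand and still have it during the challenge. Your doses and times are right, but you need a second steroid reservoir that contains IL-1β.

1. On Monday, mark out replicate wells for vehicle, IL-1β alone, dexamethasone alone and the combination. At five, give the IL-1β and combination wells 5 ng/mL cytokine, and give the rest the same medium without it.

2. On Tuesday, prepare four warm media with matched solvent. They should contain vehicle, 5 ng/mL IL-1β, 10 nM dexamethasone, and **10 nM dexamethasone plus 5 ng/mL IL-1β**. Check the last one twice, since the experiment depends on it.

3. At nine, aspirate and refill every well with its own medium, handling the controls identically. Fix at ten.

4. Stain for GR with a nuclear counterstain, and hold the imaging settings constant across the plate. Record nuclear, cytoplasmic and total GR. The cytokine lowers receptor levels on its own, so you should not attribute all of a nuclear loss to transport.

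5. Score each condition as 100 × its nuclear intensity / the nuclear intensity with dexamethasone alone, and repeat on independent plates. Expect the combination to score around 70. That 30% reduction applies only when IL-1β is present in both phases.

6. For confirmation, you can use fractionation with immunoblotting or titrate the cytokine. You can also add IL-1 receptor antagonist at 1 µg/mL from Monday's addition through Tuesday's challenge, which prevents the inhibition.

Keep the overnight pretreatment, since Tuesday's hour of cytokine is not enough by itself, and set aside enough IL-1β to dose on both days.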